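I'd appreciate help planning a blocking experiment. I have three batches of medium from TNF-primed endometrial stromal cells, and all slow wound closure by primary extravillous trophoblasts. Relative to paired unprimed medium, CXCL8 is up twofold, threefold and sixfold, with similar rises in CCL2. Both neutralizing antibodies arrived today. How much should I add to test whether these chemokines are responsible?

The usual choice is one saturating dose from the datasheet, but that also removes the baseline signal trophoblasts appear to need. Your wounds could stay open even though you picked the right chemokines.

Try to strip away only the increase. Begin with your middle batch and run the wound assay at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL. Test each antibody and the pair, which may need less of each. Duplicate the whole layout in unprimed medium, match isotypes to total IgG, and include a serum positive control.

Score percentage closure on a scale where primed medium with isotype is zero and unprimed medium with isotype is one. You want the lowest dose scoring near one while leaving unprimed wells at normal speed. If those wells slow and nothing rescues, try lower and intermediate doses.

Then retitrate the other batches, since a dose suited to the sixfold rise may overshoot the twofold one.

Support for this explanation is still slim, so verify that adding increasing recombinant CXCL8 and CCL2 to unprimed medium reproduces the delay.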